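Finding bacterial DNA in RNA purified from sputum, a hasty reader might blame a faulty DNA-removal column. More probably, tough bacteria survive a buffer meant for human cells, so their DNA is never available for capture. Breaking them with small ceramic beads lets the same column work.

A sound antibiotic can be blamed just as unfairly when it fails against biofilm in tubing implanted beneath rodent skin. Host tissue and immune cells block the bore, probably sheltering the bacteria. Both procedures seem ineffective where agent and target apparently never meet.

**Worked case**

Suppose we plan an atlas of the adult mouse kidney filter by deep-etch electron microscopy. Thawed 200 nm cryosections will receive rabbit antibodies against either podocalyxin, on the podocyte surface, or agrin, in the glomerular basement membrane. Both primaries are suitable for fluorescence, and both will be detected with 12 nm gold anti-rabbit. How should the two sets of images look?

Podocalyxin is exposed, like released DNA or bacteria on an open surface. Agrin corresponds to the enclosed targets, with cross-linked matrix probably excluding much of the gold. Expect well-decorated podocytes and nearly bare basement membrane, even where agrin fluoresces brightly. The atlas would understate agrin and miss its two layers.

Bacteria can be smashed, but this matrix must be preserved. The remedy, known from practice, is three-layer labelling, which may work through better access, amplification or both. Block in 2% IgG-free BSA and apply the primary overnight at 4°C. Add unconjugated goat anti-rabbit IgG, trying two to three hours, then gold anti-goat at about 1:15 for two hours. Wash after each layer and finish in 2% glutaraldehyde. Titrate the middle antibody against controls lacking either it or the primary.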